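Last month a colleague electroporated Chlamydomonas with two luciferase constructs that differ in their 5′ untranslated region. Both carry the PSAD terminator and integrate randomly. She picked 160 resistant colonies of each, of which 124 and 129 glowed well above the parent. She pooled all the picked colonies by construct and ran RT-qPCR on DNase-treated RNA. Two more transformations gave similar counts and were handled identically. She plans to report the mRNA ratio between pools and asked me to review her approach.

Her approach is sound. Pooling causes trouble when most resistant colonies are silent, as is common in this alga. Background can then dominate the RT-qPCR signal and flatten a difference that luciferase still detects. The remedy in that case is to screen equal numbers of clones, extract RNA from the best five or so per construct, and state the fraction expressing separately. Evidence for that warning is thin and labs' experiences differ, so each experiment needs its own check.

Her counts supply that check. Nearly four in five clones express with either construct, so there is little dilution and no reason to enrich.

She should proceed with the pools she has. For each, ΔCq is transgene Cq minus reference Cq. Subtracting the control construct's ΔCq gives ΔΔCq, and the fold change is 2^(−ΔΔCq), with the three transformations as biological replicates. As usual, she should confirm that amplification is well clear of the parental and no-reverse-transcriptase controls and that mRNA tracks luminescence. The positive counts belong beside the result.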